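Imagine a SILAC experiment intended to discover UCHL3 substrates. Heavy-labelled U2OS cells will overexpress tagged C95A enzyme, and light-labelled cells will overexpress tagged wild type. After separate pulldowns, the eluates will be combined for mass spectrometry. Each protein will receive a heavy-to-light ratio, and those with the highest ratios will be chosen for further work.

**1. Neither channel contains the tag alone. Why does that matter?**

The ratio shows only which bait a protein prefers, so a specific partner of both looks like background. Worse, choosing high ratios rejects partners that the mutant loses. Ku80 is one: it is an in vitro UCHL3 substrate that co-precipitates with overexpressed wild type in U2OS cells and is undetectable on blots of C95A pulldowns. Expect it to have a low ratio here.

**2. How should the experiment change?**

Add a medium-labelled, tag-only channel and run replicates with the labels swapped. Calculate wild type over tag and mutant over tag. Accept proteins that pass either comparison, initially at twofold enrichment and a 5% false discovery rate.

**3. Is this certain to deliver substrates?**

No. It stops you discarding wild-type binders, but binding does not demonstrate catalysis, and even Ku80 is unconfirmed as a substrate inside cells. Use the three-channel design, keep the binders that C95A loses, and assay purified candidates for ubiquitin loss with GST-UCHL3 against GST alone.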